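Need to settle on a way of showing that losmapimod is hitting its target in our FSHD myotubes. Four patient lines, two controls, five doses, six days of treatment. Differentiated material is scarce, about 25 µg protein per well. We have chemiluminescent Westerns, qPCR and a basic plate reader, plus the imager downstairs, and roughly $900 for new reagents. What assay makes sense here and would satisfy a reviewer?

I'd run a Western for phospho-HSP27 Ser82 over total HSP27, backed by qPCR for DUX4 targets. HSP27 reports p38 activity through MK2 and was the target engagement marker in losmapimod's FSHD trials. Phospho-p38 is unsuitable because inhibited p38 can remain phosphorylated.

Load 8 to 10 µg on each of two gels, one per antibody, and check loading with Ponceau. Lyse in a small volume with phosphatase inhibitors, and keep each line's vehicle and five doses together. The two antibodies should cost roughly $700 to $800, leaving enough for primers.

Pilot one control line first to check the basal signal. If it is faint, challenge parallel wells with 0.4 M sorbitol for 30 minutes with drug still present. Harvest at a fixed time after the final dose, say two hours, and aim for three independent differentiations.

From sister wells, measure ZSCAN4, MBD3L2 and LEUTX, since DUX4 itself is too scarce to quantify reliably. Include MYOG, MYH2 and two reference genes, and image the myotubes before harvest, because reviewers will ask whether you simply impaired differentiation.

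A phospho-HSP27 ELISA is better for throughput, but would probably exceed your budget with replicates. If material runs short, do the full curve in two patient lines and one effective dose in the rest.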